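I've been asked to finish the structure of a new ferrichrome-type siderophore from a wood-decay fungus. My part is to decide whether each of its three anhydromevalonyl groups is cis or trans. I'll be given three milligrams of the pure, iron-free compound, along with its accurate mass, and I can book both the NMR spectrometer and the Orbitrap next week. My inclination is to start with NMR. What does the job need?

I should first ask whether anything forces me to use an indirect route. That happens when a siderophore is too scarce for NMR, meaning well under a milligram. In that position I would fragment the iron-free [M+H]⁺ ion next to desferrirubin and desferrirhodin, looking for the strong hydroxyornithine loss that goes with trans chains. Even a good match would be provisional, and it couldn't tell me that all three chains were the same.

But I'll have three milligrams, already pure. That is comfortably enough, and it spares me the long purification that would make a mass spectrometric shortcut attractive. There is also no ferric iron in the sample to broaden the signals.

NMR gives me the geometry directly, which is what a new structure deserves. I can assign the side-chain resonances from proton and two-dimensional spectra, then use through-space correlations around each double bond to determine its configuration. I see no need to order the fragmentation standards. I'll book the NMR time and assign the chains in the ordinary way.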